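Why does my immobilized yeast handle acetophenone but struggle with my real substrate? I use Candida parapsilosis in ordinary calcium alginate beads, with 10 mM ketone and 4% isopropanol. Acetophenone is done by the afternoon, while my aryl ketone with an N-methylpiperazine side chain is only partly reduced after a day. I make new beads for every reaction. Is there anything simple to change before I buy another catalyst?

Replace your calcium bath with chilled 2% w/v zinc chloride. Leave the beads in it for 12 hours, then rinse three times in 50 mM Tris, pH 7.5. That sounds harsh, yet fresh zinc beads can push reluctant ketones well beyond what calcium allows, amine side chains included. Acetophenone reacts too readily to reveal the difference. You would pay for zinc in lost activity after several reuses, but you always start fresh. Few slow substrates have been tried, so check yours against otherwise identical calcium beads, including enantiomeric excess.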